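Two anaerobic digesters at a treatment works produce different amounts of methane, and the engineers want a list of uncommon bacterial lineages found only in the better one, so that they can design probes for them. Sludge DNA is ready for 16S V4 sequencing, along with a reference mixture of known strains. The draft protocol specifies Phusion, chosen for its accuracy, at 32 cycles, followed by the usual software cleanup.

A probe is useful only if its target exists, so consider how a read can acquire a sequence that no organism has.

First, the polymerase can insert a wrong base. Such reads lie close to a more abundant parent, which lets denoising remove most of these errors. Second, an incomplete copy can anneal to a relative's gene and be finished there. The resulting chimera is amplified, often passes the chimera caller, and looks like an uncommon lineage. If its parents thrive in just one digester, it also looks exclusive to that digester.

Fidelity describes only the first route, so the second must be measured. Sequence the reference mixture and some sludge extracts using Phusion and alternatives such as AccuPrime and KAPA HiFi, at 32 cycles and below. Compute every two-parent chimera of the references. Flag mixture reads at least three bases nearer to one of these than to any reference, and calculate 100 × flagged reads / total reads.

Favour the lowest percentage that comes with acceptable denoised errors and yield, and build the probe list from libraries made with that enzyme at the fewest workable cycles.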